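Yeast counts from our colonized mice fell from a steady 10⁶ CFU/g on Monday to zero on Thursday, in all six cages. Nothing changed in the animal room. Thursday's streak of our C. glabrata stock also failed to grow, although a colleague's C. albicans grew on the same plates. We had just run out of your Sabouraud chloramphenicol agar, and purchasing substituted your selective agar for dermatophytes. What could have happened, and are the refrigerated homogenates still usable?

The substitute agar is almost certainly responsible. Selective dermatophyte media usually contain cycloheximide, which inhibits C. glabrata while most C. albicans grow through it. That explains both your failed stock streak and your colleague's result, and your mice are very probably still colonized.

Check the label for cycloheximide, sometimes listed as actidione. To confirm, streak your stock on that agar and on YPD or plain Sabouraud, where it should grow within a day or two.

The homogenates should be usable, as C. glabrata generally survives a few days at 4 °C in PBS or saline. Replate them today, without waiting for the streak. Vortex well, spread your usual dilutions plus one on either side, and read after 24 to 48 hours at your normal temperature. Use Sabouraud or YPD with 50 µg/mL chloramphenicol, or borrow chromogenic Candida agar if that is quicker.

Record Thursday's zeros as invalid and note the storage time beside the new counts, since numbers can drift. Collect fresh pellets from all six cages too, and rely on those if the homogenates are more than about three days old. Any other C. glabrata counts from the substitute plates also need repeating.

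When you reorder, ask purchasing to specify Sabouraud chloramphenicol without cycloheximide and mark it as no substitutions.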